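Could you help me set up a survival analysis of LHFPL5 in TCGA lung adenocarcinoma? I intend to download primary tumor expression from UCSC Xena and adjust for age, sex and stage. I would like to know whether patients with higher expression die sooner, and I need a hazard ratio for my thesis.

Plan on two downloads. For this weak gene, about a third of patients can switch sides of the median between GDC STAR and legacy RSEM, and a null result can become narrowly significant.

A workable approach is to name STAR primary before opening outcomes. Keep patients with both values and complete clinical data, convert each already logged source to z-scores, and run your adjusted Cox model on each. Present both hazard ratios with 95% intervals, Spearman's correlation and the fraction switching sides. If only one is significant, keep STAR's estimate and call the finding sensitive to expression source.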